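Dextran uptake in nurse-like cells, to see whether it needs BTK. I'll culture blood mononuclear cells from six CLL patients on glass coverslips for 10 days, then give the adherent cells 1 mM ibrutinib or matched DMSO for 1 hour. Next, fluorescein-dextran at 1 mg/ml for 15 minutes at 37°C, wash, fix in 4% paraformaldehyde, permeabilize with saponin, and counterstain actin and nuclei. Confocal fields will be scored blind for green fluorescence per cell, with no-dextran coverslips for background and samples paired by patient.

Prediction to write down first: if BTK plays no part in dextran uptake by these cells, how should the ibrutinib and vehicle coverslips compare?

Equal uptake would be the prediction if ibrutinib only inhibited BTK, so could this dose harm the cells independently? About 1 µM for an hour is ample to block BTK and unlikely to cause much toxicity, but I have written 1 mM, a thousand times more. That far exceeds its aqueous solubility, so it will precipitate, and the dissolved drug will inhibit many other kinases, including Src-family enzymes involved in actin remodelling. Dextran uptake by macropinocytosis needs active signalling and healthy cells. Matched DMSO controls only for the solvent, and blinding and pairing cannot remove a drug effect.

I should check whether mM is a slip for µM, use roughly 0.1 to 1 µM, and include a viability stain. At that dose, BTK-independent uptake should look similar in both arms.

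At 1 mM, I expect less green fluorescence per cell with ibrutinib, possibly with rounded or detached cells, even if BTK plays no part.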